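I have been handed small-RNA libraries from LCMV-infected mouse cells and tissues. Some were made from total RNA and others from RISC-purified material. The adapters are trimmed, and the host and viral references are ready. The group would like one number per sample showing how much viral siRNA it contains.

I need to know what else could be siRNA-sized. LCMV yields abundant terminal RNAs with a non-templated 5′ G that appear largely Dicer-independent. They peak at 20 nt, but longer relatives reach the 21–23-nt window. They also survive RISC purification, so both library types need attention.

Seeing that G matters most. End-to-end alignment could drop the read or call a mismatch, so I'll align locally to host and complete viral segments. I'll allow three soft-clipped bases, include them in length, and count multimappers once.

Then I'll flag reads starting at any of the four termini with the extra G. It shows as a trailing C in reverse-strand records, and I must check whether my reference already contains it. Other terminal reads stay, because likely siRNAs concentrate there.

My number is 1,000,000 × unflagged 21–23-nt viral reads ÷ host miRNA reads. The inflation is unquantified and I might lose real siRNAs, so I'll also calculate it with flagged reads restored. Without a peak near 22 nt on both strands, I'll call these candidates only.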